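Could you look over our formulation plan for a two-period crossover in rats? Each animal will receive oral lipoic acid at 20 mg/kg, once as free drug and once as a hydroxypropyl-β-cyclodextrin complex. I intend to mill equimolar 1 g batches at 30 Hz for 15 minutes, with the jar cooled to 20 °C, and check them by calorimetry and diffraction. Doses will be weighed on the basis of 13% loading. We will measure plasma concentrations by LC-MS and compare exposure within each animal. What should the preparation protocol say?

I would replace the milling with spray-drying and add a content assay before each dosing period.

At your settings and scale, milled powder can contain roughly a third less lipoic acid than the recipe implies, even with the jar cooled. It still loses its melting peak and diffracts weakly, so your checks would pass it. A crossover controls for differences between rats, but it cannot remove an underdose that always accompanies one formulation. You could mistake less drug given for less drug absorbed. Adding extra powder by a fixed factor is unreliable because the exact shortfall is uncertain.

Spray-drying preserves essentially all the drug, so write the protocol as follows.

1. For every gram of solids, dissolve 0.87 g of hydroxypropyl-β-cyclodextrin in 50 mL of water. Add 0.13 g of lipoic acid and dissolve it at 40 °C.
2. Spray-dry at an inlet temperature of 120 °C, feeding about 4.4 mL/min and aiming for 54 °C at the outlet. Expect an amorphous powder that dissolves quickly but flows very poorly.
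3. Fully dissolve several weighed portions in 1:1 methanol and water. Measure lipoic acid by HPLC on a C8 column at 215 nm.
4. Run a small unmilled mixture, dissolved whole, as a control. If it is not near 100%, fix the assay first. Investigate any powder result well above 100% as well.
5. Keep the batch in the dark, since the complex is still sensitive to light, and repeat the assay before the second period.
6. Calculate powder mass as the required drug mass divided by the measured drug fraction. At a confirmed 13%, a 250 g rat needs 5 mg of drug, or about 38.5 mg of powder.

Retain diffraction to look for residual crystals. Release the batch for dosing on the HPLC result, and use nominal loading once that result confirms full content.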